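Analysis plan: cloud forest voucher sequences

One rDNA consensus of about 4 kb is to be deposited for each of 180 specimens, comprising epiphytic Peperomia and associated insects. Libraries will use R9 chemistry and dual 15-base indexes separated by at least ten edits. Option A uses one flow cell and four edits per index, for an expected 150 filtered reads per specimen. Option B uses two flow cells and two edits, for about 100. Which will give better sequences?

We will adopt Option B, although it costs more and yields fewer assigned reads. Option A would mix taxa within samples, and we would expect around 80 errors in an average plant sequence, compared with around eight under strict matching. The likely reason is that reads from other specimens corrupt the consensus. Wide index spacing does not remove the penalty.

Reads must match both indexes within two edits, exceed quality 13 and be longer than 3 kb. No sequence will be deposited from fewer than 30 such reads, and our target is at least 100.

We will obtain independent references for several deeply covered vouchers and repeatedly subsample their reads to find where error stops falling. These vouchers will also serve for an equal-depth comparison of two, three and four edits, alongside counts of reads in unused index pairs or wrong taxa. We will move to three only if misassignment and error both hold steady.

If specimens remain shallow, or accuracy is still improving at 100 reads, we will add a third flow cell.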